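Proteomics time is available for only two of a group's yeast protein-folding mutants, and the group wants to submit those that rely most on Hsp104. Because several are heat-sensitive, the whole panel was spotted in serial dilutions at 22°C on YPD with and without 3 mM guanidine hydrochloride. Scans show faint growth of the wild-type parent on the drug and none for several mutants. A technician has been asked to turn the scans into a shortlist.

**1. What must be done before any ranking?**

Find a dose at which diluted wild type grows adequately at the assay temperature. Although 3 mM has little effect at 30°C, it can suppress normal yeast at 22°C. With the parent barely growing, a blank mutant spot says little.

Move to the warmest controlled temperature that suits the panel, ideally 30°C. Spot parent and mutants there on 0, 0.5, 1, 2 and 3 mM. Do not substitute streaks, which can conceal inhibition. Grow the parent on the same batch at 30°C to check the medium. Note colony sizes at equal times and wait for late arrivals. Calculate plating efficiency as treated colonies divided by untreated colonies, adjusted for dilution, and select the highest dose at which the parent reliably forms isolated colonies.

**2. How can the group tell whether that dose still inhibits Hsp104?**

It must test this directly, since the limited, qualitative evidence identifies no dose that is both tolerated and effective at 22°C. Take a prion-bearing reporter through single-colony passages under the chosen conditions, then compare its cured fraction with an untreated control on drug-free plates. Arrested cells do not cure, however long they sit. If every tolerated dose fails, turn to genetics. Transient dominant-negative Hsp104 serves for curing, while gene deletion addresses this group's growth question.

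**3. Which mutants should go forward?**

For each strain, calculate R = growth with drug / growth without. Divide the mutant's R by the parent's R from the same temperature. Values well below one identify guanidine-sensitive candidates. Because the drug has other effects, submit a candidate as Hsp104-dependent only if removing HSP104 from it reproduces the defect without drug. Otherwise, the instrument time may be spent on unrelated guanidine toxicity.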